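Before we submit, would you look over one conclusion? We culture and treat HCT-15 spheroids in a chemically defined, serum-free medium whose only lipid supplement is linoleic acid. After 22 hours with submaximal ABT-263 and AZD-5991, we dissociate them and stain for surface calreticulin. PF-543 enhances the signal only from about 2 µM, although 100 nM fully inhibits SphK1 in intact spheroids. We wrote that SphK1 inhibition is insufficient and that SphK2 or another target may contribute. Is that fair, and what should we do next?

Your conclusion is fair for these conditions. A micromolar requirement can mislead when cells are treated in ordinary serum, because serum delivers sphingosine-1-phosphate and may cover for the loss of SphK1 activity. Your defined medium delivers none, and you have shown that the low dose inhibits the enzyme in the spheroids. Keep your medium and proceed with normal target validation.

Make SphK2 knockout cells and matched controls, and grow spheroids of similar size. Repeat the PF-543 series with and without the mimetics, including 100 nM and 5 µM. Gate on cells with intact membranes, and express enhancement as staining with mimetics plus inhibitor over staining with mimetics alone for each genotype.

A knockout that raises the mimetic response by itself, or allows 100 nM to work, supports a role for SphK2. Confirm this by re-expressing the enzyme. An unchanged micromolar response in the knockout points to an off-target action. Avoid substituting micromolar ABC294640 for the genetics, since it engages SphK1 as well. Until those results arrive, your sentence can stay as written.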